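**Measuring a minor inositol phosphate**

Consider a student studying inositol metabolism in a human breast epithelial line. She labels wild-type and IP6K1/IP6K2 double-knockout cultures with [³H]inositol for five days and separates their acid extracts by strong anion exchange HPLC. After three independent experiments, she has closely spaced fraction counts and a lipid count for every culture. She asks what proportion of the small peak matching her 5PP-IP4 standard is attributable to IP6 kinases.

Matching a standard does not establish that a peak is pure. This one can be largely IP6K-dependent in unstimulated cells, yet removing the kinases leaves a remnant of unknown identity. The knockout measures that remnant, provided that IP6K3, IP7 and IP8 are all below detection.

The student's most consequential choice is where to draw the peak boundaries. A separate minor peak, I(2,3,4,5,6)P5 or its enantiomer I(1,2,4,5,6)P5, emerges earlier and grows as the 5PP-IP4 peak shrinks. Summing them lets one change obscure the other. She should locate the earlier peak with a second standard, made by incubating labeled IP6 with IP6K1 and ADP, and total each peak independently.

She then expresses the later peak relative to lipid counts and takes the knockout-to-wild-type ratio, R, within each experiment. The proportion attributable to IP6Ks is estimated as 1 − R. This treats the remnant as equal in both genotypes, and errs low if the knockout contains more.

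These behaviors have been characterized in only one line under one set of separation conditions. Cells poorer in pyrophosphates may lose less, so R must be determined for each system.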